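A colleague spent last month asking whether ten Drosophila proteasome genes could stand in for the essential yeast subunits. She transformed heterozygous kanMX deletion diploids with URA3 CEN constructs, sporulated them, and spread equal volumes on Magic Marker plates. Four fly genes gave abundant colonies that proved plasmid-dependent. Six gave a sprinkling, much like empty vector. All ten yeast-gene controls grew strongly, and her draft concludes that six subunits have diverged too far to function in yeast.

The four positives can stand, but the six negatives need tetrad dissection before anything is concluded from them. Her controls demonstrate that the plates detect vigorous rescue. A fly subunit supporting slow growth could still be sitting unnoticed in that sprinkling of colonies. Plating can overlook on the order of a third of complementing genes, and sometimes overlooks the yeast gene itself.

I recommend the following work for all six.

1. She should dissect the same transformed diploids, plus vector and native controls, on rich medium without selection, so that every spore can be scored. The plates need about a week.
2. She should record survivors per tetrad, including pinpoint colonies. Two is the ceiling for empty vector. Occasional sets of three or four suggest rescue, and threes are expected because the plasmid misses some spores.
3. She should replicate the plates onto G418, uracil dropout, and 5-FOA media. Growth on only the first two identifies a deletion spore kept alive by the plasmid.
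4. She should go beyond an initial twenty tetrads if necessary, until about fifteen wild-type spores carry the plasmid. Roughly as many deletion spores will then have received it.

Where rescued spores turn up repeatedly, the gene complements, and it does so partially if the colonies are reliably smaller than with the yeast gene. Where sufficient dissection produces none and the yeast gene rescues, she can report no complementation. Failure of the native control in tetrads, or survival of vector-only deletion spores, leaves the question open.

The revised draft should list plating and dissection outcomes side by side. That will also show whether the problem affects her system, which matters because the estimate is thinly supported and not every lab sees the same thing. I would drop "diverged too far" in any case, since poor expression, mislocalization, or codon differences can also prevent rescue.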